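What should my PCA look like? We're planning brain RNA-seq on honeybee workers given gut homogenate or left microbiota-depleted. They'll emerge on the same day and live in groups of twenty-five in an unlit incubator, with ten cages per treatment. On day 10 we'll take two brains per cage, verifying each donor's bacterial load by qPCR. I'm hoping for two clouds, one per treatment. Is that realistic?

Contaminated controls are what everyone asks about, but your qPCR will reveal those. Your picture also assumes that animals reared alike for equally long form a single population. If they branch into different physiological types along the way, the branching may be a larger source of variation than anything you did to them, and a PCA displays the largest sources whatever your labels say.

So you may well get two clouds, each containing both treatments. Worse, if the faster-maturing bees fall mostly in one arm by chance, you could get the plot you hoped for and mistake it for a gut–brain effect. There's no predicting which arm that would be, but it would also tend to be lighter.

The branching is well established in caged workers. By day 8, some are nurse-like and others forager-like, without ever having seen daylight. The proportions vary widely between cages, and state can be associated with about ten times as many differentially expressed brain genes as microbiota treatment.

Find out which bee is which before ordering libraries. Take several extra at random from each cage, and get reference nurses with pollen-filled guts and returning pollen foragers from the source hives. Record body and gut weights and blind hypopharyngeal gland scores. Keep gutted bodies unwashed at −80°C, extract for ten minutes in hexane, concentrate to about 100 µL, and run GC–MS with treatments balanced across runs. Assign states by clustering the hydrocarbons with the references, using weights and glands as support.

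Should colonization alter the proportions, pick brains randomly and show results both with and without adjustment. Otherwise, choose an equal mix of states for each treatment and include state in your model.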